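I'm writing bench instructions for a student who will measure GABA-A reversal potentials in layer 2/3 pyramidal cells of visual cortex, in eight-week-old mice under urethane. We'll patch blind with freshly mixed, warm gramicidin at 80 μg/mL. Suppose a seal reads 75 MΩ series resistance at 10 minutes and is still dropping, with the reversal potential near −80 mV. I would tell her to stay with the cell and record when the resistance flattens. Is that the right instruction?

Yes, she should stay with it. The seals to give up on in this preparation are those still above 100 MΩ at 10 minutes. Successful patches with your mix open quickly, to roughly 50 MΩ within that time, and experience suggests that holding the slow ones for 30–60 minutes is wasted effort, although late maturation hasn't been ruled out.

Your example is at 75 MΩ, so it has already passed. The 10 minutes is a deadline for getting below 100 MΩ, and settling can take longer. Pulling off would sacrifice a promising cell. Recording immediately would also be a mistake, because the voltage error from series resistance would be changing during her measurements.

Have her continue the test pulses until successive readings agree, note the final resistance, and recheck the reversal potential. A value near −80 mV is what an intact patch gives under urethane. If the membrane ruptures, pipette chloride enters and the reversal moves suddenly and permanently toward 0 mV, and she should reject the cell.

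Keep your instruction as written: wait for the plateau, then record.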